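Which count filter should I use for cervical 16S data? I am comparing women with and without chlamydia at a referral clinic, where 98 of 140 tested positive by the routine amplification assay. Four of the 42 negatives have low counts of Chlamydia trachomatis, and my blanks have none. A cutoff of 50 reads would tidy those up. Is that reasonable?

Such reads can arise when the diagnostic swab misses an infection that the research swab catches, however good the assay's detection limit. At 70% prevalence and 95% sensitivity, roughly one negative in ten is infected, which matches your four. Filtering would hide them among your controls.

Run replicate chlamydia-specific qPCR on separately extracted cervical specimens, and reclassify those that confirm, saving the old labels for a sensitivity analysis. Most probably will confirm. Evidence is limited, though, so include blanks and women negative by both methods to check background positivity.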